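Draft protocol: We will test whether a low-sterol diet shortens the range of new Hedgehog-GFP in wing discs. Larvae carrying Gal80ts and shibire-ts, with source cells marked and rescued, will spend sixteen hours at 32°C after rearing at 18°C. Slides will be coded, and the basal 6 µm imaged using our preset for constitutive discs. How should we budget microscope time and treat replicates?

Comments: The budget depends on a sampling window inherited from tissue with another expression history. Where production long precedes a block, deposits may reflect older material or a larger dose, so they need not mark where fresh material gathers.

This preset suits discs with an existing gradient. In yours it would miss many particles, and a change in their depth could masquerade as a dietary effect on range, however many discs you imaged.

Constitutive Hedgehog accumulates on basal membranes, but Hedgehog induced with the block forms apically biased puncta without that layer. Revise as follows.

1. Time a full-depth stack, including the lumen, at 0.5 µm spacing, and book from that.
2. Allow time for uninduced, unblocked and constitutive controls.
3. Treat each disc as one replicate, taking its median and 90th percentile three-dimensional distances to the source.
4. Choose disc numbers from the variation in a full-depth pilot.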